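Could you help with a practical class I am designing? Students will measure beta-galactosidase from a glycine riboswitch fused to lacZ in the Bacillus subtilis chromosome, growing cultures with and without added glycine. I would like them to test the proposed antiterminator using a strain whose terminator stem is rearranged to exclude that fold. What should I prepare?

Prepare six strains, with one, two or three base pairs reversed from either end of the stem segment shared with the antiterminator. Larger reversals can weaken termination although every base retains a partner. That is known for yxjA reporters in E. coli, so check for it in your switch, whose tolerance may differ.

Assay all six beside the parent. For any always-active strain, delete the aptamer and upstream antiterminator strand from both it and the parent. Activity above a low parental value reveals terminator leakage. Give students the smallest reversal that keeps activity low regardless of glycine.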